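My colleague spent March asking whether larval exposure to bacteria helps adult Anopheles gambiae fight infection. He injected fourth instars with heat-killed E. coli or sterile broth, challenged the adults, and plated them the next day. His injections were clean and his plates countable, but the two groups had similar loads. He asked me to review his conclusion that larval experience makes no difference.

I told him that killed cells can miss the effect, because the stimulus apparently has to remain through pupation. He should repeat the work with live E. coli, at about 34,000 colony-forming units per larva, expecting adult loads to fall by roughly 60–80%. Persistence is unproven, so he should keep both existing groups and add untreated larvae and larvae given undegradable microspheres, which can protect without being alive. Carryover need not spoil his counts if he gives larvae a tetracycline-sensitive strain, challenges with a resistant one, and plates on tetracycline.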